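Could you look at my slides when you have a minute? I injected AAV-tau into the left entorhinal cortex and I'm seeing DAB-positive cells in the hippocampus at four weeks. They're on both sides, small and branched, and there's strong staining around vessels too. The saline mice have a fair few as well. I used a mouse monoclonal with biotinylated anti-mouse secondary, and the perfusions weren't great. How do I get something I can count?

From your description, this is most likely your anti-mouse secondary detecting endogenous IgG around vessels and on microglia, made worse by poor perfusion. Staining in saline mice argues strongly against tau spread.

Run spare sections without primary, and others with DAB alone. Signal with DAB alone means blood peroxidase, so quench with 0.3% hydrogen peroxide for 30 minutes. Signal only when the secondary is included points to IgG, although an ABC-only section will exclude endogenous biotin.

Then switch to a rabbit human-specific tau antibody or a directly biotinylated primary such as HT7. A mouse-on-mouse kit is the cheaper fallback. Once saline sections are clean, count tau-positive neurons, confirming with NeuN.

These brains are probably salvageable. Next time, flush with heparinised PBS until the liver clears before starting the PFA.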